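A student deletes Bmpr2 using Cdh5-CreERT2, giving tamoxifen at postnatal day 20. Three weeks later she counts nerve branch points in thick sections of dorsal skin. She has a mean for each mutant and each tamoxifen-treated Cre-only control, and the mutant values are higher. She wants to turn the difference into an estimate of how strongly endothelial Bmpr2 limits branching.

Begin with what generates the difference. Cre acts wherever its promoter is sufficiently active. Cdh5, encoding VE-cadherin, is expressed strongly in endothelium and more weakly in the perineurium around nerves, but either level can produce permanent excision.

Let E be the branching effect of endothelial deletion, P that of perineurial deletion, and I their interaction. Ignoring other labeled populations, she measures:

D = mutant mean − control mean = E + P + I.

Equating D with E assumes that the other terms vanish. Yet perineurial receptor loss can alter branching, although the evidence is slim and concerns Alk1. More mice only sharpen the sum.

Two routes follow. She can sort reporter-positive cells and show that the non-endothelial ones lack Bmpr2 expression or retain the gene, eliminating the extra terms. Failing that, she needs another equation.

A driver verified to spare perineurium estimates E. Krt19-CreERT spares skin vessels and probes P, provided hair stages match and its follicle recombination causes no defect. Its sparseness pulls the estimate toward zero, so she should compare only labeled nerves in both genotypes and cannot read a null as P = 0.

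Until then, D belongs to Cdh5-expressing cells collectively.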